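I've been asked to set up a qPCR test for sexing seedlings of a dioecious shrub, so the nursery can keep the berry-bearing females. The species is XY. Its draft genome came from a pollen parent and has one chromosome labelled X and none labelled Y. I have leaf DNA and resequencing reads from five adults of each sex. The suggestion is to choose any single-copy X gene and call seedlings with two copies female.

I should choose the target by its measured depth in each sex. The pollen parent's Y reads may have been assembled into the X or an autosome, so a gene picked by its label could be absent from the very plants we want to keep.

I'll scale each adult to its autosomal coverage, leave uncovered positions in, and plot the female mean over the male mean in windows across the genome. A stretch near 2 suits the proposed test, while a stretch near 1 cannot distinguish the sexes by dosage. Anything under roughly 0.3 goes on my possible Y list, provided all five males have reads there and all five females have few.

Then I'll try primers on the adults. A product found only in males would confirm a candidate and give us a simpler test, with an autosomal control to catch failed reactions.

Some real Y will exceed 0.3. If this shrub's sex chromosomes are young and barely diverged, ratios could stay near 1 throughout, and I would need sex-linked sequence variants instead.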